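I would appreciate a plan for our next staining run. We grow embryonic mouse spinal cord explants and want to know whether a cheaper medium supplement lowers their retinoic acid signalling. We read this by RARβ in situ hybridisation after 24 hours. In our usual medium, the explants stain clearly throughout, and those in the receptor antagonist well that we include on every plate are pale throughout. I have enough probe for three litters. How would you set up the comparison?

Keep RARβ and run a straightforward matched comparison. A target gene misleads when it responds poorly in the tissue being mapped and is trusted because it stains somewhere else. That happens with RARβ in the late chick tailbud, where Crabp2 is the better choice. Your antagonist wells show that RARβ staining depends on signalling in the very explants you will score, so you have no reason to change probes.

1. Cut explants of similar size from your usual stage and axial level. Divide each embryo's pieces among the conditions so that differences between embryos do not look like a medium effect.
2. Set up the usual medium, the new medium and your routine antagonist well. Match the vehicle across all three. Check both supplement formulations for vitamin A, which cells can convert to retinoic acid, and protect the media from light.
3. Culture for 24 hours. Note size and tissue health before fixing, because unhealthy explants can stain poorly for unrelated reasons.
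4. Fix and hybridise all groups together with one batch of probe. Stop the colour reactions at the same moment, before the usual-medium group saturates.
5. Photograph with fixed settings and have a colleague score coded images as strong, intermediate or pale. Use the usual-medium and antagonist groups to define the ends of that scale.
6. Repeat with each litter on a separate plate, and look for agreement between litters. Pieces from one embryo are not independent replicates.

If healthy explants are consistently paler with the new supplement, read that as evidence of reduced signalling. If they match the controls while the antagonist group fades as usual, report that you detected no reduction. The stain is qualitative, so it can miss a small change and will not give you a retinoic acid concentration.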